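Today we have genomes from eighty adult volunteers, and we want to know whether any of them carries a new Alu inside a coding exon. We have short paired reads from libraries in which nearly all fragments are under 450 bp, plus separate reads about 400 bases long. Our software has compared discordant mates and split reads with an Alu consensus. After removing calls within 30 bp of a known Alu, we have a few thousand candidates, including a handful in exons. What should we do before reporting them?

Start with where Alu came from. It descends from 7SL RNA, and our genomes contain 7SL genes and many pseudogenes that still resemble it. Their reads can match the consensus. Did we mask them? We did not, because RepeatMasker files them under srpRNA, and we asked for SINE/Alu.

So your first step is to return to the raw calls, pull out the annotations named 7SLRNA, add 200 bp at both ends, and throw out every candidate inside, whatever supports it. Your total will barely move. But true coding insertions are so rare that a few impostors can dominate the list you care about.

Second, think about an ordinary fragment with one end in a reference Alu. If its length is unusual, the pair looks discordant, and the software may place an insertion hundreds of bases away. Thirty bases cannot catch that. For calls with only pair support, pad every Alu by one fragment length, here 450 bp per side. Also insist on at least two fragments on each side of a pair call.

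Third, let uniquely anchored long split reads through that wide Alu mask. They see the junction itself, so fragment length is irrelevant, and the mask covers a great deal of genome. If you ever use short split reads, validate calls beside reference Alus, and keep a narrow mask if errors persist. Do not mask unrelated repeats.

Fourth, check the widths, because neither is established as best. Plot call density against distance to the nearest Alu and nearest 7SL, separately by evidence type. Extend each pad until the pileup disappears, and count the known real insertions you lose.

Finally, run PCR on random calls from each method, and test the exon candidates separately, since a random sample can miss rare artifacts. Each method's sensitivity is the share of the other's validated calls that it finds. Combine them as 1 − (1 − s1)(1 − s2), remembering that this is optimistic if the methods share reads.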